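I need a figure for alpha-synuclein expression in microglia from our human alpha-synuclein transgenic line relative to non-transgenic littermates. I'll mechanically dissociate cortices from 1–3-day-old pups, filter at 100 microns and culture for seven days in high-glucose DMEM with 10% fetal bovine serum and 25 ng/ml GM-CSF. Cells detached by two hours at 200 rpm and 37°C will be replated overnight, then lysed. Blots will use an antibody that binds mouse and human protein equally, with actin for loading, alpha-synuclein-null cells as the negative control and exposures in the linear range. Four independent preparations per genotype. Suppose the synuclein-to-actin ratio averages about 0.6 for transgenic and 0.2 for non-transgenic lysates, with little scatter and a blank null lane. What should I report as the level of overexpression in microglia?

A microglial cell in this preparation is dislodged from cortex, spends a week proliferating in serum and GM-CSF on a layer of astrocytes, is shaken for two hours in warm medium, and then settles overnight before lysis. It ends up more activated than a resident brain cell, so the figure belongs to cultured neonatal microglia. The harvest itself is unlikely to distort the comparison. Both genotypes experience it, the cells have a night to recover, and total alpha-synuclein turns over slowly compared with a brief transfer. Most neurons die early in culture, leaving days for any engulfed neuronal protein to be degraded.

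Astrocytes could also travel with the harvested cells and contribute alpha-synuclein. However, they cling to the flask as a sheet while the loosely attached microglia come away, so this kind of shake usually leaves only a few percent contamination. At roughly 5% of the lysate, astrocytes would need about twenty times the microglial content per unit protein to supply half the signal. Cultured astrocytes generally express little alpha-synuclein, making that unlikely. An Iba1 and GFAP stain would document purity, but there is no reason to discount the result.

The antibody detects both species equally, the exposures are linear and the null lane is blank, so the ratios can be divided directly: 0.6/0.2 = 3. The figure to report is approximately threefold total alpha-synuclein, mouse plus human, in cultured neonatal transgenic microglia relative to littermate controls. That is an increase of about 200%, with the interval calculated from the four preparations per genotype.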